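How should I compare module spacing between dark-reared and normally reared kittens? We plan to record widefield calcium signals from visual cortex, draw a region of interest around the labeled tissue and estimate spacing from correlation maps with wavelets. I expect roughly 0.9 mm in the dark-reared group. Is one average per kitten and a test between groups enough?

The usual analysis averages the best-fitting wavelengths and compares the groups, but it can supply a convincing spacing where no columns exist. A completely uniform map gives about 0.9 mm in the hand-drawn regions used for grating-evoked interneuron imaging in young, anesthetized ferrets. Your kittens and pipeline may give another value, so find out what it is.

1. Filter broadly, for example passing 0.05–3.2 mm, since a narrow filter can create periodicity. Look for repeating patches and plot correlation against distance. Modules produce a clearly nonlinear curve, while widespread correlation falls almost linearly.
2. Fit Morlet wavelets to maps from a grid of seeds, and average the best wavelengths per kitten. Workable ferret settings are k = 7, 24 orientations and 0.5–1 mm in 0.005 mm steps. Extend that range to cover the spacings plausible in cats.
3. Fill each kitten's region with a constant correlation and run exactly the same fit. This null is the most important addition. If mean subtraction erases it, a smooth, nonperiodic decay with matched noise is the first substitute to try.
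4. Within each rearing group, run a paired test of real against null wavelengths. Report both values and the confidence interval of their difference.
5. If either group looks doubtful, apply its regions to clearly modular maps. Recovering the original spacing shows that those regions can reveal columns of similar strength.

A group that matches its null could still have columns, either at that very spacing or hidden beneath widespread activity. Spontaneous activity may reveal modules that evoked responses do not. Two-photon imaging also helps, since high correlations both under 100 µm and at 300–400 µm indicate widespread coactivation.

Run your test between rearing conditions only when both groups show repeating patches and differ from their nulls. For a group that falls short, write that its spacing could not be established.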